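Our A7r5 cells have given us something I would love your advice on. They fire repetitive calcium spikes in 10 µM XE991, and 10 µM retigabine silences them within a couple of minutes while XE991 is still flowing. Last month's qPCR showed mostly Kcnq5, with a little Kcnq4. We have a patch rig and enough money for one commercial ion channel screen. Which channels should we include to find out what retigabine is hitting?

Measure how much Kv7 current survives your XE991 before paying for a screen. Your expression data point to Kv7.5, and 10 µM removes only about half the current from channels containing it. Retigabine can enlarge what is left beyond the original amplitude. Ruling out Kv7 would be more reasonable with Kv7.4, which is strongly inhibited and shows little rescue. Even a partial loss of current can start spiking, so your traces do not settle this.

In each cell, record Kv7 current in vehicle (Iv), XE991 (Ix) and the combination (Ir), including voltages close to rest. Work out (Ir − Ix)/(Iv − Ix). A value of one means everything lost has returned. Run Kv7.4-transfected cells for comparison. Not every lab sees the same behavior, so let these recordings decide.

Next, monitor voltage during imaging while increasing XE991. If Kv7 is responsible, silencing should accompany repolarization and weaken as inhibition grows. If silencing persists when the current is demonstrably almost gone, order the screen and put calcium channels first.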